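The thread in today's reading is that omitting a reagent can't tell me whether something similar would have done the same job.

An antibody against the dendritic cell marker CD303 can light up cultured cells that scarcely express it, probably because they carry a receptor for antibodies generally. The no-antibody tube stays dark, and the inflated count looks sound.

Calcium can seem to switch on a transporter in artificial vesicles even when its calcium sensor is missing. Magnesium works too, probably by stabilising the membrane. In both cases, a property of a whole class gets pinned on one member.

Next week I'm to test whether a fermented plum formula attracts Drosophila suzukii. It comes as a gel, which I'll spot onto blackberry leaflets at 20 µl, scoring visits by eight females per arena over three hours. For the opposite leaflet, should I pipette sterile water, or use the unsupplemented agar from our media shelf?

My treatment belongs to a broader class as well, that of moist blobs that stay put, and a control outside the class will make shared effects look unique. Water would be my no-antibody tube. These flies give plain agar many more visits than water, so I could end up praising the plum for what a foodless gel does.

I can't block that response as I might block a receptor, but agar can be my magnesium. I'll confirm that ours contains only agar and water, and that 20 µl stays raised for three hours. Then I'll run plum directly against it, with sides randomised and drinking water available. Separate agar-versus-water arenas will measure the blank's pull, and I'll analyse those on their own.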